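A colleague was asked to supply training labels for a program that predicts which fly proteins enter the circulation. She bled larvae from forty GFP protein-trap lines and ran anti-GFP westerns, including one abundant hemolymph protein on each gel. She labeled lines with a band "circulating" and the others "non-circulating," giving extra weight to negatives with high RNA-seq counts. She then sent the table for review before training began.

Review: The negative labels are not usable. A circulating protein can give an empty lane because its tag disrupts secretion, is removed by processing, or yields a signal below background. Such losses may reach half or more, so the program could learn what blots well instead of what circulates. The abundant control shows only that each blot worked.

The size of the loss is poorly established and should be measured here. Select at least five independently confirmed circulating proteins with comparable traps, ranging as widely as the candidates in abundance, size and processing. Treat them identically, with an untagged line to reveal background and an intracellular GFP line to reveal leakage. Count only reproducible bands of the right size that clear both checks.

If k of n controls appear, sensitivity is k/n, and forty true candidates would yield about 40k/n detections. Assess the observed total against that figure.

Relabel the blanks as unknown, and remove the expression weighting. Transcript abundance cannot be assumed to predict detection, although a Mann–Whitney test between detected and undetected lines can check for an association.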